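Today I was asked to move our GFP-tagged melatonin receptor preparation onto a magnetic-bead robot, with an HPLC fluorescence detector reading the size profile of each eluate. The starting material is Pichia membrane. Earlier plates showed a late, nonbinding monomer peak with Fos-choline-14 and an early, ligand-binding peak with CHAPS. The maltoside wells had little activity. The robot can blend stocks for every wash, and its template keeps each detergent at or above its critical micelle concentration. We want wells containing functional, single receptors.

Beads and fluorescence detection do not change the chemistry. I need both detergents, but the template would put CHAPS at 0.5% or more while allowing very little Fos-choline-14. That would fill my plate with oligomers. I will override it, because Fos-choline-14 makes the micelles and CHAPS can protect binding as a minor ingredient. **My default will be at least as much Fos-choline-14 as CHAPS by weight, right through the HPLC run.**

My base solution will contain 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM ligand, with cholesteryl hemisuccinate at 10% of the detergent mass. Each well gets membranes at 2 mg/mL protein, 1 mM PMSF, 0.25% Fos-choline-14 and 0.1% CHAPS (w/v). Extraction takes five minutes at room temperature, followed by 45 minutes at 100,000 × g off the deck.

Bead washes, elution buffer and the HPLC mobile phase all get 0.1% of each detergent. These values were developed for MT1 from a handful of mixtures, so one row will vary CHAPS while Fos-choline-14 stays put. I will select the least CHAPS that leaves binding in the monomer peak.

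GFP can glow on an inactive receptor, so I must collect that peak and assay it. I will dilute it into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate, incubate with a radioligand series, precipitate with gamma globulin and PEG, and filter. Bmax in pmol/mg times the whole fusion's mass in kDa, divided by a million, gives my apparent active fraction. A tenth would not surprise me.

I will then scale up the chosen condition to size the particles by negative stain, compare affinities against mammalian membranes, and test G protein activation in nanodiscs.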